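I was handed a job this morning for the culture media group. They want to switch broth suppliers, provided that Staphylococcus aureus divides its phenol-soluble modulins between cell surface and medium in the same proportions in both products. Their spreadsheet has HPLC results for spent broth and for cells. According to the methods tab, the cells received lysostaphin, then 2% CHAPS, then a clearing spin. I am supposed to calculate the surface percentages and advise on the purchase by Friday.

I should remeasure the surface pool by washing intact cells before giving any advice. Digested cells yield less PSM to CHAPS than whole cells do, even while giving up more protein. The spreadsheet's cell values thus represent neither the surface nor a total. Adsorption to released lipid or protein could explain the shortfall, though that is only a guess. I cannot assume that it cancels between broths.

I'll need 5 ml of each overnight culture, with the medium saved for its own assay. Each pellet gets 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, then 5 minutes at about 20,000g. I'll dry the liquid, extract the residue in 1 ml of 40% acetonitrile, centrifuge, and dry 800 µl. That goes into 300 µl of water, and after clarifying I'll inject 100 µl.

Our polymeric reversed-phase column will do, at 1 ml/min with 0.1% trifluoroacetic acid and detection at 215 nm. I need about 32 minutes at 50% acetonitrile to keep PSMα1 and δ-toxin apart, followed by an 18-minute ramp to 90%.

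N-formylated standards will give me the masses. Dividing by 5 × 0.8 × 1/3, or 1.33 ml, puts them per ml of culture. My percentage is then 100 × surface / (surface + medium). I expect something like 10–20%, so the medium measurement matters too.

To check for breakage, I'll run a gel with equal cell equivalents and look for fewer bands in the washes than in a lysate. Since the evidence for the lysis loss is slim, I'll also split a pellet from each broth and extract it both ways, setting the detector range on the intact wash. My purchasing advice will rest on the washes and media alone, and it will make no claim about peptide inside the cells.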